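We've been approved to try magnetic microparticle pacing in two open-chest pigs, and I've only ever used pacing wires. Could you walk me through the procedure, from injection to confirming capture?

Set up ECG, arterial pressure, backup wires and internal paddles first. Fix the electromagnet just clear of the right ventricular apex, keep steel instruments away, and pulse before injecting to exclude tapping or induced stimulation.

With a steady field on, inject your approved dose, freshly suspended, through a central vein and flush. Allow about a minute, confirming collection on echo. Stop if pressure or end-tidal CO2 falls, since pigs are prone to pulmonary hypertension after particles.

Then switch to square pulses of 30 to 60 ms, with zero current between them. A holding current can prevent capture, probably because the particles must loosen to strike the wall again. Pulse 10 to 20% above intrinsic rate, starting in late diastole to avoid the T wave, and increase the pulse current. Capture means an arterial beat follows every pulse, with the native rate returning afterwards. ECG artefacts can mislead.

Capture may fade quickly, so record short runs. If it fails, regather and reposition before adding iron.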